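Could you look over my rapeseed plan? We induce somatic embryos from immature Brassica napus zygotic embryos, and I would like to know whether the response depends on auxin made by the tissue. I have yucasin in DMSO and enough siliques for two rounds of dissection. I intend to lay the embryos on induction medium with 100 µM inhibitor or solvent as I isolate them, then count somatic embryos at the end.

Spend your first round finding out when the tissue can tolerate the drug. Arabidopsis embryos can all die if they meet yucasin immediately after isolation, whereas a day without it lets them survive. This comes from a single laboratory and may not hold for rapeseed. If it does, your plan would give an empty plate that looks like an absolute auxin requirement, however well the solvent group grew.

1. Put half the embryos directly on yucasin or matched DMSO. Give the others 24 hours on ordinary induction medium before the same treatments.
2. Move the directly treated groups to fresh plates at that time too, to equalize handling.
3. Try 50, 100 and 150 µM, treating these Arabidopsis doses only as starting points.
4. Track bleaching, growth and survival independently of embryo number.

For round two, use a schedule and dose that lower yield while keeping explants alive, and check specificity with L-kynurenine and IAA add-back. Do not interpret any zero until you know that the tissue behind it survived.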